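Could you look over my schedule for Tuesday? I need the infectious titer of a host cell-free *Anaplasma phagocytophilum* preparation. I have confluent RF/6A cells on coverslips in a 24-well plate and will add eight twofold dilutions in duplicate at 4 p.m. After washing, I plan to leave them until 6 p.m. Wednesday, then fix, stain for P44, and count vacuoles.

Add chloramphenicol to 105 µM in every well at 8 a.m. Wednesday, 16 h after infection, and leave it until you fix. Otherwise, vacuoles begin discharging bacteria around 10 a.m., disappearing and seeding new ones, and your evening count could be roughly fourfold low. The drug stops the bacterial protein synthesis that discharge requires, so each vacuole still represents one infectious unit at 6 p.m. This timing comes from a single strain, so confirm that your vacuoles remain full and beside the nucleus, without clusters of tiny ones nearby.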